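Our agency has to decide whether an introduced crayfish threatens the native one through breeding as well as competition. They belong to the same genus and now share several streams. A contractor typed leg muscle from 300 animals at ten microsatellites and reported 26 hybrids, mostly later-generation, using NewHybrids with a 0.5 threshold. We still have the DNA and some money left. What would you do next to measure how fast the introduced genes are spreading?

I would spend the money finding out whether they are spreading at all. Ten microsatellites can make on the order of a tenth of purebred animals look crossed, enough to explain your entire result. The probable culprit is that alleles in different species mutate to matching sizes. Surveying more streams with the same markers would just collect more false calls.

Start by obtaining unmixed populations of each crayfish, some close to the shared streams and some well away.

Then have the contractor do the check on which most depends. They should generate artificial purebreds, F1s, F2s and backcrosses from those populations and score them exactly as they scored yours. Call the proportion of purebreds labeled hybrid f. Error alone should give about 300 × f hybrids, and if 26 is within the uncertainty around that, interbreeding is unproven. Don't substitute my tenth for f. It has a slender basis in other animals, and your loci or a higher threshold could perform better.

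Ask also for Structure with K = 2, matched individual by individual. Where only NewHybrids sees a hybrid, leave the question open, because Structure misses some. Have them repeat the runs on portions of the collection, and with the reference animals in and out. Be suspicious of every label that flips.

Next, send the 26 and the references for thousands of SNPs. Real recent crosses should carry both ancestries and plot between the species along the principal component that divides them.

Include an outgroup so that you can calculate D = (ABBA − BABA)/(ABBA + BABA), ordering the groups as distant natives, shared-stream natives, shared-stream invaders and outgroup. Use a block jackknife for significance. Active local gene flow should make D positive, whereas equal sharing suggests old exchange or none. The other species' mitochondria alone would not prove present crossing.

Until then, list the animals as putative hybrids and assume nothing about fertility. If the SNPs show no mixing, that supports a strong breeding barrier.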